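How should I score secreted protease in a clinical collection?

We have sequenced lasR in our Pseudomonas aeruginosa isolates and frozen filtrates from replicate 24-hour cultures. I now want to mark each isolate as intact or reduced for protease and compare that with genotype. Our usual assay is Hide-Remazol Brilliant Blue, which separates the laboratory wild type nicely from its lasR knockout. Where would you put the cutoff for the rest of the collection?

Change the substrate before choosing a cutoff, and base your calls on casein and elastin together. In some clinical backgrounds, a lasR mutant looks normal on hide powder despite losing roughly two thirds or more of its activity on those substrates. Your reference pair can behave perfectly while deficient clinical isolates are scored intact. Proteases outside LasR control might be responsible, although that is untested.

1. Dilute the filtrates with medium to a common harvest OD600 equivalent. Use aliquots thawed only once.
2. Include sterile medium, filtrate heated at 95°C for 10 minutes, and matched parents and lasR mutants, ideally with some from clinical backgrounds.
3. For casein, put 30 µL on a 6 mm paper disk on skim milk agar. After 16 hours at 37°C, measure the clearing diameter and subtract 6 mm.
4. For elastin, start with 100 µL of filtrate, 10 mg of Elastin-Congo Red and 900 µL of 100 mM Tris, 1 mM CaCl₂, pH 7.5. Shake for 6–18 hours at 37°C, centrifuge, and read the blank-corrected A495.
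5. Run wild-type filtrate dilutions in both assays to establish the usable range and convert readings to relative activity. Half the zone does not mean half the enzyme.
6. There is no universal cutoff. With isolate genotypes hidden, set each threshold in the gap between proficient and deficient controls, allowing for replicate scatter.
7. Score an isolate intact if both activities are retained and reduced if both are low. Repeat borderline or split results, and report lasting splits by substrate. A normal hide reading never overrides two low results.

If a call conflicts with the sequence, look for metallic colony sheen and low 3-oxo-C12-homoserine lactone, which support LasR deficiency. Keep confirmed conflicts, since alleles and regulons vary.

The evidence is too narrow to say how often hide fails or to promise that these assays catch every mutant. Running your clinical control pairs on all three substrates will show how they behave in your medium.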